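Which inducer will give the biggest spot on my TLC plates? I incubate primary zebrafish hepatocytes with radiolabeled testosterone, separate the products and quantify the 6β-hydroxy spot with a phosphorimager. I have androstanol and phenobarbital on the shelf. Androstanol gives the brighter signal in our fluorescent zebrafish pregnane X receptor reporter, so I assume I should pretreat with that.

Phenobarbital is the better bet, even though fish lack the constitutive androstane receptor. Reporters roughly predict effective concentrations but can misrank maximal induction, possibly because hepatocytes clear steroids. Expect millimolar phenobarbital to give about twice the activity that androstanol does.

The evidence is thin, so compare them yourself. Treat for 48 hours, spanning about 20 μM for androstanol and taking phenobarbital to about 3 mM while checking viability. Stopping at 100 μM would miss most of phenobarbital's effect. Choose whichever gives the higher plateau of 6β product per milligram of protein.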